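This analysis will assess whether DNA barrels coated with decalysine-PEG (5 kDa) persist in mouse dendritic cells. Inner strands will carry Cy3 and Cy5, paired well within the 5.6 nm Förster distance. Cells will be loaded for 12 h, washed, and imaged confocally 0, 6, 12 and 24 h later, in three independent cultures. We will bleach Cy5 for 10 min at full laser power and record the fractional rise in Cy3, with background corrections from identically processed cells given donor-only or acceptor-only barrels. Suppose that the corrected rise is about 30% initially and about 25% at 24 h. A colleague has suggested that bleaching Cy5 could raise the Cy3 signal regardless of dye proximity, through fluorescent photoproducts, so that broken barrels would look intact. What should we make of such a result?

A donor rise of 30% corresponds to an apparent transfer efficiency of 0.30/1.30, or 23%, and a rise of 25% corresponds to 20%. For this to suggest persistence falsely, something other than paired dyes must supply most of the late signal.

Photoproducts are a reasonable candidate, since intense illumination can convert some Cy5 into a Cy3-like emitter. However, that conversion also occurs in the acceptor-only cells, which receive the same bleach in the same intracellular environment. Provided the correction is scaled to the pre-bleach Cy5 signal, it removes this contribution. Conversion would have to be far greater in doubly labelled barrels to explain the remaining rise, and broken barrels, with their dyes separated, should behave much like the controls.

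Single-dye controls cannot reveal transfer between unrelated fragments crowded into endosomes. Yet an efficiency of 20% from random proximity would need roughly a few hundred micromolar acceptor. Digested material is unlikely to reach that concentration and also nearly match the starting value, although cells loaded with a mixture of donor-only and acceptor-only barrels would test it directly.

Those controls also cannot reveal selective loss. If some barrels degrade and their dyes leave the cell, the survivors retain their original ratio. This could matter for estimating how many barrels remain, but it cannot create paired dyes where none survive. Total post-bleach Cy3 per cell, after correction and allowing for cell division, would indicate the size of that loss.

The result therefore supports persistence, and photoproducts are an unlikely explanation. The retained material keeps roughly 85 to 90% of its initial transfer efficiency over the 24 h after washing, consistent with the labelled regions remaining largely assembled. That figure is relative to the end of loading and describes local structure in retained barrels, so it should not be reported as the percentage of all internalised barrels still whole.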